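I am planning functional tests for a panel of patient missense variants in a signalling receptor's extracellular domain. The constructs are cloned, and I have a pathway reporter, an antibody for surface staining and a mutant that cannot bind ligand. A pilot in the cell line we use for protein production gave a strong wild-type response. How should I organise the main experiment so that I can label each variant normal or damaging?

Most people would run the whole panel in the pilot line and accept whatever resembles wild type. However, production cells can give a defective variant normal signalling and surface levels, and your non-binding mutant would still fail reassuringly. If unusually effective folding is responsible, knocking out the endogenous receptor will not help either.

Build the experiment around two non-production hosts, one from the affected tissue and one unrelated. You may screen in the pilot line, provided that every apparent pass is retested in both.

Alongside your existing controls, run empty vector, benign variants and a mild folding or glycosylation mutant if one exists. Accept no normal calls from a host that misses this mutant. Hold the protocol constant, stain for surface receptor everywhere, and compute (variant − empty vector)/(wild type − empty vector) from efficiency-corrected readings.

Judge variants against each host's own controls. Label them normal when both hosts pass them, damaging when both fail them, and otherwise host-dependent or indeterminate. Support for the masking effect is slim, but matched plates of the pilot line will let you look for it directly.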